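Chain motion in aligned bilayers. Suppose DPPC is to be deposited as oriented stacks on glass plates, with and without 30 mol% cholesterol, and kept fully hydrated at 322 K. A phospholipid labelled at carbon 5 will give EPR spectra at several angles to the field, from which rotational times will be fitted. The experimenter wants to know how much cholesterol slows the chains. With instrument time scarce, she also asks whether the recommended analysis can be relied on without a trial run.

Aligning a sample helps to characterise the probe's motion, but the fitted times still belong to the probe. In simulated fluid DPPC, cholesterol lengthens a carbon-5 nitroxide's time about twofold. It strongly orders the corresponding host segment while leaving that segment's effective time almost unchanged. Copying the probe's factor therefore gives a slowdown that the host's fitted time doesn't show.

Begin by simulating the labelled bilayer at 322 K in each composition, with independent runs. Represent the probe by the cross product of its two N–C bonds, and the host by the cross product of the two C–H bonds at carbon 5. For each unit vector u, average over molecules and time origins to obtain C(t) = ⟨P2(u(0)·u(t))⟩, where P2 is the second Legendre polynomial. Lengthen the runs until the curves plateau, then fit

C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².

Report the order S apart from the effective time wτ1 + (1 − w)τ2. For probe and host, find the ratio of times with and without cholesterol, and estimate its uncertainty from the independent runs. Finally, predict spectra at the measured angles and compare them with experiment, remembering that both order and time contribute to broadening.

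Some of this needs no trial. Matching the axes, separating order from time and comparing the two ratios are sound whatever the outcome. The outcome itself cannot be taken on trust. It rests on one force field, results differ between laboratories, and the experimenter must check it for her own system. Twelve probes followed for 100 ns each is workable, but line-shape convergence also has to be checked. Comparing simulated C–H dynamics with NMR relaxation is worth trying as a first test of the host, though it may not settle the matter.

She should therefore adopt the procedure and run the simulations before booking the spectrometer. She can transfer the probe's factor, for that model and condition, only if the two ratios agree within small errors.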